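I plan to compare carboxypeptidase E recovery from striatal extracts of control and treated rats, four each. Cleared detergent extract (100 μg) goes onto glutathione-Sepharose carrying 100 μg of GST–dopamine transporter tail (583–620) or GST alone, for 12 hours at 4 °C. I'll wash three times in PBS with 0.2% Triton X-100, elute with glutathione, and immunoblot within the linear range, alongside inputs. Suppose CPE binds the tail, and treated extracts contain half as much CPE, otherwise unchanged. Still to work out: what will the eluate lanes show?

The bait is in enormous excess. At roughly 30 kDa, 100 μg of fusion protein is about 3 nmol. Even if CPE made up a generous 0.1% of the extract, there would be only about 2 pmol of it, around a thousandfold less. The beads therefore cannot saturate with CPE. The fraction captured depends on affinity, bait concentration and wash losses, all of which are the same for both groups, so the amount recovered should track the amount supplied.

With so much bait and a 12-hour incubation, could CPE simply stick to the GST or the Sepharose? To obscure the comparison, that background would have to rival binding to the tail. The extract is cleared, the three detergent washes remove loosely held protein, and glutathione elution tends to leave bead-bound material behind. The GST-only lanes would display any remainder directly. General stickiness towards fused peptides would bear on a claim of sequence specificity, but binding to the tail is given here, and such stickiness would also scale with input. It does not alter the prediction.

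The GST–tail eluates should show a CPE band at roughly 53–55 kDa in both groups, with the treated bands averaging about half the control intensity. GST-only eluates should be blank or faint. The inputs will show the same twofold difference, so eluate divided by input will be about equal between groups, reflecting less available CPE with unchanged binding.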